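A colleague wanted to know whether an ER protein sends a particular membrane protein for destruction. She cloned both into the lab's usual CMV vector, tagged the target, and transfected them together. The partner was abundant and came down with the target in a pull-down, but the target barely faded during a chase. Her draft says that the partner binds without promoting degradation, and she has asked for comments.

The binding claim is reasonable, but the negative conclusion is premature. CMV can produce so much substrate that most survives, probably because the cell's own ubiquitination and extraction factors are fully occupied. Extra effector cannot replace those factors.

She should move the target to a weaker promoter, such as SFFV U3, and check expression in her cells. The partner can stay under CMV. She should then try roughly 50 to 500 ng of target plasmid per well of a six-well plate, keeping total DNA constant. At each dose, she should divide the signal with partner by the signal without, then divide by the equivalent ratio for an unrelated protein in the same vector with the same tag.

If that fraction drops as expression drops, overload was hiding degradation. She should choose the lowest quantifiable dose where it levels off, and only then adjust the partner and repeat the chase beside a known sensitive substrate. Evidence for the promoter effect is narrow, so this check should decide the design. Her CMV construct remains useful for pull-downs.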